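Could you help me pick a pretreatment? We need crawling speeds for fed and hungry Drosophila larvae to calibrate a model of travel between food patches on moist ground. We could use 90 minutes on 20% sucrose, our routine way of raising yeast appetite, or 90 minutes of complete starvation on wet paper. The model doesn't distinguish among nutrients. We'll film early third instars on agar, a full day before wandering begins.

The approach of pupation is the usual concern with larval movement, but yours are young enough to avoid it.

Think instead about what else your method of inducing hunger induces. A calibration absorbs every effect of the treatment, whatever name you give the parameter. If a side effect is driving the behavior, the model carries it into circumstances where it doesn't belong.

Your routine solution is about 0.58 M and probably removes water from larvae by osmosis, which wouldn't happen on the moist ground that you're modeling. You could end up entering the speed of a thirsty larva as that of a hungry one. The tracks wouldn't warn you, since both pretreatments give faster, straighter crawling.

Use the paper, soaked in plain water. Larvae starved that way eat extra yeast without drinking extra water. After 90 minutes on your sucrose they also eat extra yeast, but they drink about twice as much as fed animals, and just 15 minutes on water brings their speed back to around the fed level. They have had no protein in that time, so the yeast appetite is no proof that hunger was what sped them up.

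Validate speed with its own rescue before fitting it. Refeed some starved larvae for 15 minutes, and compare them with fed and still-starved larvae, expecting a return to fed values. If you also want to use sucrose data, run the 15-minute water rescue on that group, and keep whatever water reverses out of your hunger parameter.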